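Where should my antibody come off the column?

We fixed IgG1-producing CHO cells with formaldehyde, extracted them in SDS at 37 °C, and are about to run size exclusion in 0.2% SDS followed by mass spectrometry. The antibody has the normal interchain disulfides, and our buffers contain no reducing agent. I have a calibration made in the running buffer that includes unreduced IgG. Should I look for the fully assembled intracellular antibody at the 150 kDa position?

Best answer: Yes, look where your unreduced IgG standard elutes.

Predicting from assembled size goes wrong in this workflow when a complex relies on formaldehyde to survive SDS. Fixation can succeed in one compartment and fall short in another. For example, the small mitoribosomal subunit and much of Complex I can emerge as monomers under conditions that preserve cytosolic assemblies. For noncovalent complexes like those, you first have to show that crosslinking worked where they reside.

Your antibody's four chains are already covalently connected by disulfides, and you are not reducing them. SDS will unfold the chains without separating them, however few links the formaldehyde added. You therefore need no compartment control for this question.

Collect across the standard's position, with a few extra fractions on either side. Reverse the fixation, reduce and digest after fractionation, then find the shared peak of heavy-chain and light-chain peptides. Some signal may come earlier if antibody was fixed to neighboring proteins, and assembly intermediates may come later, but neither changes where to expect the free, complete molecule.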